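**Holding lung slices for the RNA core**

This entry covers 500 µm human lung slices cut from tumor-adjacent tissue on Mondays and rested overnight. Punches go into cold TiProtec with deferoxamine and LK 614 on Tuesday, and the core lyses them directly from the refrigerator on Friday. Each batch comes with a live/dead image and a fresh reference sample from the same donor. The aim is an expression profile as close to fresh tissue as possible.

1. Confirm the dates. Iron chelators become a liability when lung slices spend three to four weeks in the cold and are rewarmed in the same solution, where metabolism can fall severalfold without any warning from live/dead staining. These punches are held for three days and never rewarmed, so the standard recipe applies.
2. Add 100 µM deferoxamine and 20 µM LK 614 just before use. Over short holds they carry no apparent metabolic cost, and limited evidence suggests they keep expression nearer to that of fresh tissue.
3. Place each 4 mm punch in 500 µL with 1% penicillin/streptomycin to limit bacterial growth. Leave it at 4 °C, as no solution change is needed.
4. Review the image as usual, because it reveals gross damage from cutting or handling.
5. Keep punches cold until lysis, since warming lets expression change.
6. Compare each profile with its donor's fresh reference. This shows how much drift occurred in our hands without confusing it with differences between donors.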